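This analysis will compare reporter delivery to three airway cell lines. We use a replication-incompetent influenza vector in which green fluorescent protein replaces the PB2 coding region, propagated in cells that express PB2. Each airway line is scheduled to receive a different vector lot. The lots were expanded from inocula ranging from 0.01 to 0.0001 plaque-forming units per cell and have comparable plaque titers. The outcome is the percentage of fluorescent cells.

Lots will be matched by reporter activity on one common PB2-expressing line. Because producer cells supply PB2, particles lacking the reporter segment can form plaques and may accumulate after dilute inoculation. Plaque matching could therefore make a poor lot look like a resistant cell line.

We will count fluorescent cells after a single infection round and, by replicated RT-qPCR, divide reporter copies by the mean of segments 5 and 8. One well-performing lot will then serve all three lines. This risk is extrapolated from limited work on interfering particles, and these measurements will test it.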